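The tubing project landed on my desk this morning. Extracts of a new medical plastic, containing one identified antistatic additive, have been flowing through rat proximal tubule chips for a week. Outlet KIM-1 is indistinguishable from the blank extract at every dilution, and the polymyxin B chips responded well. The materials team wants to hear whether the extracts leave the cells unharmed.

I must count dead cells in these chips first. I will stain every dilution and control with calcein AM, ethidium homodimer-1 and Hoechst 33342, then compare ethidium-positive fractions, with chips as replicates. In human chips, polymyxin B can raise KIM-1 while another chemical leaves it unmoved at tenfold a concentration that kills cells. That evidence is narrow, and my counts will test it in rat cells. I also need LC–MS/MS for the additive and its metabolites in feed, outflow and lysates. Without preserved viability and demonstrated exposure, I cannot clear these extracts.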